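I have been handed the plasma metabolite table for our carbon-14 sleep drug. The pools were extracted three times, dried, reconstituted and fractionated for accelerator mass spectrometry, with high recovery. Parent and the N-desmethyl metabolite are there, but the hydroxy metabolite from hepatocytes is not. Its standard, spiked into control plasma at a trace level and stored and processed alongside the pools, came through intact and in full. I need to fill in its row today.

When would I distrust this blank? I would if the hydroxy compound could decompose to the N-desmethyl compound during the long workup, because the label would still be recovered and the profile would look normal. I would then need LC-MS on fresh, minimally processed plasma before writing anything.

Here, though, the standard went through the same storage and handling and came out as itself. That shows survival of the molecule, which total recovery cannot do. I will enter "below the detection limit," give the limit, and report the N-desmethyl peak as measured.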